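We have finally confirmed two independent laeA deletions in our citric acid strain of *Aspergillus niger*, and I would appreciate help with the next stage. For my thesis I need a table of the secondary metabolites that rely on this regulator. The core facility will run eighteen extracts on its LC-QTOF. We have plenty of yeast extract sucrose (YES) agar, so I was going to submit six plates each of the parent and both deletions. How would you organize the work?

Move half of those plates to Czapek yeast autolysate (CYA) agar and make that your main comparison. YES permits asperrubrol, atromentin and JBIR86 production without LaeA, whereas CYA does not. No amount of replication on YES would uncover those requirements.

1. Set up three plates per strain on each agar. If your allocation shrinks, drop YES first, which costs you only a few compounds.
2. Give them one week at 25 °C in a dark incubator.
3. Pool three plugs from each plate, extract with ethyl acetate, dichloromethane and methanol, and submit the dried material dissolved in methanol.
4. Accept changes shared by both deletions. Search their chromatograms for new peaks too, such as aspernigrin A on CYA.
5. Measure pH, because these mutants acidify poorly. If it differs, retest your hits at controlled pH.

Give each agar its own column in your table. A compound lost on CYA but retained on YES is conditionally dependent on LaeA. The bypass has been characterized in one lineage only, and those paired columns will show whether yours shares it.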